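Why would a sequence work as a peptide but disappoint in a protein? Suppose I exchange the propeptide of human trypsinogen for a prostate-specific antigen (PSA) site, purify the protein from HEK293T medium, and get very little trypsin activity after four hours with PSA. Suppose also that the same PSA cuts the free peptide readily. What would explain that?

Removing trypsinogen's acidic propeptide can sharply reduce activity after activation, even with a good site. What lies upstream matters, but the mechanism is unknown. The segment might aid folding and site presentation, or simply provide spacing.

Rebuild as signal peptide, whole native propeptide, PSA site and mature trypsin, so cleavage frees the N-terminal isoleucine. This can give roughly fourfold more activity per milligram, although enterokinase will still activate the protein. Compare equal amounts of both versions, with and without PSA, before giving up on the site.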